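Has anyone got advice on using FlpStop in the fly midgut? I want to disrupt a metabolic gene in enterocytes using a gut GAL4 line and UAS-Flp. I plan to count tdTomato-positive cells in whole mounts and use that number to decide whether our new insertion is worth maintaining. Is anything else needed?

Yes, because a working insertion can stay dark in one cell type. Gad1 and VGlut alleles do so in adult Mi1 neurons while labelling other neurons. This has not been established in gut, so pilot your pairing.

Add an independent UAS-GFP and count red among green in several midguts, with a no-Flp control. If most are red and the control is dark, proceed. Otherwise, try a broad driver, such as nSyb-GAL4, with UAS-Flp. Keep the insertion if that gives Flp-dependent red cells, and check the cassette by PCR before discarding it if not.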